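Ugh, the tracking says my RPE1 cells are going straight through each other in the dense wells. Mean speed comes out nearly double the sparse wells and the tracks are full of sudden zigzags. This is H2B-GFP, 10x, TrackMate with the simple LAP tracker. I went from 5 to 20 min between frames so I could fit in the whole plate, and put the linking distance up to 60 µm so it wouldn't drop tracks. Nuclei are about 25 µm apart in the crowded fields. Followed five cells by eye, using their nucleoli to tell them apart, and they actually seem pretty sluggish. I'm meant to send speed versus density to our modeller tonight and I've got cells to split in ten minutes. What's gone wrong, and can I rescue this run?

The tracker is almost certainly swapping identities. In 20 minutes a nucleus can move far enough to be confused with a neighbour 25 µm away, and a 60 µm radius permits those false links. Don't send the dense speeds as they stand.

Go and split your cells, then retrack one dense field at 15 and 20 µm with gap closing off, checking that touching nuclei are detected separately. The full LAP tracker lets you add size and intensity penalties, which help keep identities straight. If both distances give similar speeds and the links match your five cells, the run is probably rescuable. Check the sparse wells too, since a tight radius drops genuinely fast cells.

If swaps persist, hand-track 15 to 20 randomly chosen cells at each of three densities for about ten frames. Send those tonight as provisional, with the frame interval so that the modeller can sample to match.

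Next time, go back to 5 minutes with a linking distance of 10 to 15 µm, and image fewer fields per well or half the plate per run.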